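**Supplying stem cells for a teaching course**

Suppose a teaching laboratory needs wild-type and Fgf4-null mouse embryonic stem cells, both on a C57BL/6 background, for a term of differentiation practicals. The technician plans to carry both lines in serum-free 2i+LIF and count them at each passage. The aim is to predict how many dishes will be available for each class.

Lines that share a medium need not share a growth rate. In bench experience, Fgf4-mutant E14tg2a subclones proliferate much more slowly during extended serum-free 2i+LIF culture, for unknown reasons. Another background warrants checking before dishes are promised.

Count two mutant clones and their parent for several weeks, with and without 10% fetal bovine serum. This supplement is workable in E14tg2a mutants, though not demonstrably better than alternatives. Where only the mutants slow and serum helps, maintain them with it. Give controls matching exposure, and withdraw serum from both at least a day before class.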